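Disabling something often leaves a remainder that favourable conditions can magnify. Replace one of three cysteines holding an enzyme's iron-sulfur cluster, and the supposedly dead enzyme can work well after the cluster is chemically rebuilt, probably because excess iron and sulfur fill the weakened site.

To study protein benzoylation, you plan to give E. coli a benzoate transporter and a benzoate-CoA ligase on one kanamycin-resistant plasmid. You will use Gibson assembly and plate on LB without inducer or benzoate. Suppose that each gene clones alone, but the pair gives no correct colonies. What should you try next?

This plan also counts a reduced activity as zero.

| Role | Cluster enzyme | Your plasmid |
|---|---|---|
| Supposed stop | One cysteine replaced | No inducer or benzoate |
| Remainder | Weak binding | Leaky expression, trace substrate in yeast extract |
| Likely magnifier | Excess ingredients | A small CoA pool |

E. coli cannot metabolize benzoyl-CoA, so correct clones probably run out of free CoA, making a good assembly look faulty.

The remedy is particular to this pathway: a larger construct that consumes the thioester can be easier to clone. Stop screening, and add a plant biphenyl synthase to the same plasmid before or while joining the pair. Even slow consumption may match the trickle. Then confirm that recovered clones still import benzoate and form the thioester.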